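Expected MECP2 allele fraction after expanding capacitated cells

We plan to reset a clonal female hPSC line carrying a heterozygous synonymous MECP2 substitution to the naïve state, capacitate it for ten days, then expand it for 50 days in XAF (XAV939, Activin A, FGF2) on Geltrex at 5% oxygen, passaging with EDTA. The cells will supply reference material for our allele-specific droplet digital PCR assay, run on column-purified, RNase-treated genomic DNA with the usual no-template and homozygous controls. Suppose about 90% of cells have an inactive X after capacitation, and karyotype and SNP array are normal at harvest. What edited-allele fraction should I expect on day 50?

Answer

Start with what the droplets will count. Your template is genomic DNA, and each cell of a heterozygous clone contributes one edited and one unedited MECP2 copy. To move the fraction, something must change either that copy ratio or how well the two copies are detected.

X inactivation certainly could change over this protocol. Resetting can reactivate the silent X, inactivation afterwards may be strongly skewed, and 50 days of expansion leaves room for erosion. All of that would matter for an RNA measurement. A silenced allele is still present in the DNA, though, so the 90% figure doesn't enter the calculation. Transcripts won't contribute either, given RNase treatment and no reverse transcription step.

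Selection during expansion is similar. Cells with one particular X active, or with an eroded X, might take over the culture, but they still carry both alleles. The line is clonal, so there should be no unedited population waiting to outgrow the rest. Actual loss of an X, or copy-neutral loss of heterozygosity across Xq28, would change the ratio, and naïve culture can be hard on chromosomes. However, your normal karyotype and SNP array at harvest argue against either at a substantial level. Even if an undetected 5% of cells had lost the same X, the fraction would move by only about 1.3 percentage points.

Could the inactive copy amplify less well? Lysis and column purification remove its chromatin packaging, and polymerase copies methylated cytosine readily. Methylation can make very GC-rich templates somewhat harder to melt, but droplets are scored at the endpoint, so modest efficiency differences rarely change the count. Your homozygous controls already show whether the probes separate the alleles.

Expect an edited-allele fraction of 50% on day 50, with replicate wells typically within a percentage point or two at ordinary DNA input. I have high confidence in that figure, and would make the reference material just as you describe.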